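A biochemist would naturally assume that a highly active enzyme preparation is complete. Yet bacterial formate hydrogenlyase, purified without oxygen and with hydrogen present, keeps its hydrogenase activity while shedding a loosely bound subunit, possibly because hydrogen weakens the contact. In general, robust parts can survive processing that removes their neighbors.

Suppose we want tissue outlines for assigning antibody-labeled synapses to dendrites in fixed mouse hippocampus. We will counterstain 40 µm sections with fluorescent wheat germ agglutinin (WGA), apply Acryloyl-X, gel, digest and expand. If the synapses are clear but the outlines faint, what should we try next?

Two differently secured components face one harsh treatment, and the weaker will tend to be underrepresented. The antibodies resemble the surviving activity, and WGA the missing subunit, so good synapses could appear to lack a dendrite. Here the probable weakness is a shortage of the lysines that Acryloyl-X needs, so the remedy is a better anchor. However bright initially, WGA can be retained poorly, though laboratories' experiences vary. Use these starting amounts from the first pilot onward.

1. Stain overnight with 5–20 µg/mL biotinylated WGA, and wash.
2. Add 10–20 µg/mL acrylamide-modified streptavidin overnight, so that the pattern will copolymerize with the gel, and wash.
3. Anchor, gel, digest and wash out the protease.
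4. Apply 1 µM biotin-coupled fluorophore overnight, wash and expand.
5. Check against directly labeled and WGA-free sections.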